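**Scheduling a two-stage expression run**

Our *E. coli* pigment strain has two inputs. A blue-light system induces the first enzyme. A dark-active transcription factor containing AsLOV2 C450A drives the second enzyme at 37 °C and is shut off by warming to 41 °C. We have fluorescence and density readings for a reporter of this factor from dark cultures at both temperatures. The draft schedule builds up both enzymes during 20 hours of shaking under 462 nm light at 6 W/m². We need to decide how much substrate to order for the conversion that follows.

Do not base the order on the 37 °C dark readings yet. The draft schedule will probably leave the cells short of the second enzyme, because C450A prevents the flavin photoadduct but still allows switching during hours of blue light.

1. **Work out the exposure.** Irradiance multiplied by time is 6 W/m² × 72,000 s, or about 430 kJ/m². This exceeds the roughly 350 kJ/m² over 16 hours that can inactivate such hybrids, even in aerated cultures.

2. **Budget from the off state.** Provisionally assume a tenth or less of the dark expression level. This figure is inferred from thermal switching, and pigment yield may not scale directly with it.

3. **Pilot the full schedule.** Grow the reporter strain at 37 °C dark, 37 °C lit and 41 °C dark. Evidence for the light response rests mainly on one bacterial factor, so ours needs its own check.

4. **Run two controls alongside it.** The insert-free factor exposes general effects of illumination, and a strain without the factor sets background.

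5. **Measure the broth temperature.** A few degrees of lamp heating also lower output, but would call for cooling instead of rescheduling.

6. **Calculate the fraction retained.** Divide fluorescence by density, then divide the lit value by the 37 °C dark value. A small fraction, with steady temperature and a high insert-free signal, means that the two inputs conflict.

7. **Separate the stages if they conflict.** Try accumulating the second enzyme in darkness before inducing the first, and check that it persists. Alternatively, G528A/N538E can preferentially weaken the light response, but it needs the same pilot.

8. **Order from a small conversion under the final schedule.** Multiply substrate consumed per liter by the planned volume, since that figure reflects the enzyme the cells will really contain.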